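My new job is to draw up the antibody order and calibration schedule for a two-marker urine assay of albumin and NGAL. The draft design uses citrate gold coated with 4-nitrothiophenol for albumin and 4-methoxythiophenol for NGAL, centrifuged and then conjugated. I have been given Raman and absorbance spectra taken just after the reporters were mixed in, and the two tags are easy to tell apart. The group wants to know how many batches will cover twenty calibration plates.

Any batch count depends on how much gold survives the wash, and these spectra were taken too early to tell me. Thiols displace the citrate whose charge keeps the particles apart. The charge that remains follows the substituent's Hammett constant, σp, and polarity offers no protection. Nitro, at +0.78, should hold. Methoxy, at −0.27, is an electron donor, and I should expect to lose most of that tag on spinning. Ordering from the draft would commit antibody to a weak, unreliable NGAL channel.

I will first replace methoxy with cyano (+0.66), whose 2225 cm⁻¹ band is clear of nitro's at 1336 cm⁻¹. Then I will coat fresh gold at about 4 µM reporter in 2 mM borate, pH 8.5, centrifuge it and resuspend it alongside an uncoated control. The ranking has a narrow evidence base, so I need to see both tags stay red and match the control's plasmon absorbance.

After that, I can divide the volume needed for twenty plates by the usable volume per batch and order antibody accordingly.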